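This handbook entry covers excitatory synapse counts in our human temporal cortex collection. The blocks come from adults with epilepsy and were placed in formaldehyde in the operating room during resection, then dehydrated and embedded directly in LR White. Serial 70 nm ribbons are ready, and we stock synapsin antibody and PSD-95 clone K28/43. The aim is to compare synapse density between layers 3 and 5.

1. Check the tissue's history, because K28/43 loses almost all specific labeling in resin-embedded autopsy cortex and binds nonspecifically after osmium. Either would call for screening sibling clones on that material.
2. Keep K28/43 for this collection. These are surgical specimens embedded without osmium, in which it works well.
3. Stain as usual with synapsin, checking that puncta adjoin presynaptic labeling and generally span two or more sections, since this separates synapses from background.
4. Exclude lipofuscin, which autofluoresces, and compare synapses per unit volume between layers.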